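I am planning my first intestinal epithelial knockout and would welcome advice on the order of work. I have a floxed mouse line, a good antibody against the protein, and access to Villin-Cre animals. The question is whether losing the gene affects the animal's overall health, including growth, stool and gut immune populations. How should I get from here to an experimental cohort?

Settle which Villin-Cre you have before anything else, using its allele name or stock number. Taking whatever is available invites a false negative, because crypts that miss recombination keep supplying normal epithelium, apparently enough to sustain the animal. Lsd1 illustrates the stakes. The constitutive Robine line, Tg(Vil1-cre)20Syr, leaves a sizable minority of the lining intact and the mice seem fine, whereas full deletion with JAX 021504 causes slow growth and diarrhea.

I would therefore begin with 021504 and breed just a few litters, crossing Cre-positive fl/+ mice to fl/fl. Roll and stain all three small intestinal segments and the colon from several knockouts, with stromal signal confirming that the antibody worked. For each segment in each animal, work out the share of crypts retaining protein. A deletion band on a gel cannot give you this.

No safe share is known, so expand only near zero, and replace the driver if patches keep appearing. Weigh the cohort from two weeks old and recount at necropsy. This advice rests on one gene, and other groups report mixed outcomes, so verify each driver and allele pairing yourself.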